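A sample that nobody has stabilised goes on reacting. That seems to connect two things I have been reading. Scraped, frozen mouse gut lining can yield badly degraded LAT4, a membrane transporter, probably because ruptured cells meet digestive proteases. An antibody blot then shows less intact protein than the animal had, despite the quick collection.

In enzyme assays, arginine carrying two added hydroxyls can decay even after the enzyme is removed. Forms with one hydroxyl increase, so an apparent intermediate may really be a breakdown product. The chemistry is different, but again handling alters what is found.

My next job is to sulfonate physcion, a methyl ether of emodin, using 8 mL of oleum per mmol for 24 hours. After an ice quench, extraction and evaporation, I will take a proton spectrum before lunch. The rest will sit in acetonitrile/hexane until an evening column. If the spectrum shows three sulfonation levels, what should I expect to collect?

Hours will separate my measurement from my isolation, with possible reactants together throughout, so I should allow for drift towards later products. My vulnerable species would be the polysulfonic acids, and leftover acid and water would be the attackers. The morning spectrum could then promise too much disulfonic acid and too little monosulfonic acid.

I would have guessed that only the most labile group leaves. But crude di- and trisulfonated emodin shed every extra group in about three hours in these solvents at room temperature, so that waiting delivers one monosulfonic acid. Physcion has one fewer free hydroxyl, and I can only suspect that it follows.

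I will therefore stir the unneutralised crude and take spectra at one and three hours, covering both layers and any solid. Against an internal standard, true conversion should increase the monosulfonic acid, while returning physcion would warn of overshoot. If the polysulfonated signals are falling cleanly, I will hold the column until they are gone.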